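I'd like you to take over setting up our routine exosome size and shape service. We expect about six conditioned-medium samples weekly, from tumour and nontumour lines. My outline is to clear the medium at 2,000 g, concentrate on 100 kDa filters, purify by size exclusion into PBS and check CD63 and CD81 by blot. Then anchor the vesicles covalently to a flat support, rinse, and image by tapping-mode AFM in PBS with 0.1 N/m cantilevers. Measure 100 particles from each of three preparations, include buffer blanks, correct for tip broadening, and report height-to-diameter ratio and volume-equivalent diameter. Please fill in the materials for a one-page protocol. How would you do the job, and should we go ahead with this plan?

The preparation looks workable. Size exclusion removes most soluble protein after concentration, and PBS contains no amines to compete with coupling. CD63 and CD81 support calling the particles small extracellular vesicles, although they do not prove endosomal origin. Soft cantilevers in liquid avoid drying collapse and limit compression.

The harder issue is what the support does. AFM sizing is straightforward for rigid particles, which keep their shape when attached. Vesicles spread into caps according to adhesion, membrane stiffness and the number of bonds formed. With amine coupling, a vesicle carrying more surface protein may be pulled flatter. Tumour and nontumour vesicles could therefore give different height-to-diameter ratios despite being equally spherical in suspension. Tip correction and buffer blanks cannot remove that effect. Volume-equivalent diameter should be more robust, provided the vesicles do not rupture or lose much water.

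For materials, I would use freshly cleaved mica, aminopropyltriethoxysilane, glutaraldehyde, filtered PBS, ethanolamine and your 0.1 N/m silicon nitride probes, alongside the 100 kDa filters, size exclusion columns and antibodies. Bare mica offers no suitable covalent attachment, so silanise it from vapour, activate it with glutaraldehyde and rinse thoroughly. Apply the vesicles for a fixed time, quench, rinse and image at minimal force without letting the surface dry. Serum particles could also survive purification, so I am assuming that the submitted medium is serum-free or vesicle-depleted.

I would go ahead with this protocol, with two precautions. Report the ratio as deformation on that specified support, so that clients do not read it as native shape. Before launch, also compare one tumour and one nontumour preparation with cryo-electron microscopy to check the volume-equivalent diameters. I am confident that attachment risks distorting shape, and moderately confident that the size measurement will hold up well enough for a routine service.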